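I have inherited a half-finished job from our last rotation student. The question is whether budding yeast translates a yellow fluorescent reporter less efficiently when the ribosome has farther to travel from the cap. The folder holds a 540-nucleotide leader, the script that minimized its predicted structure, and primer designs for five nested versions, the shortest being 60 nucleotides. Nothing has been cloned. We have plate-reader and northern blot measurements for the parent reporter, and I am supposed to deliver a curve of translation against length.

The script scores nothing but folding, which worries me. Escaping base pairs skews composition and can enrich the short cytosine-rich motifs reported to inhibit yeast initiation. Expected copies are about length multiplied by the product of the base frequencies, so my longest construct could carry nine times the dose of my shortest. I could end up plotting motif dose and calling it distance. I would rather fix that before cloning.

My first change is a hard ban on known repressive motifs and upstream start codons across each assembled leader. Failing a list, I can prohibit consecutive cytosines. That eliminates both implicated motifs, although it is unproven as a design rule.

Equally, I must freeze the start codon context and about 45 nucleotides at the cap, roughly the initiation complex's footprint, and delete only between them. Otherwise recruitment might vary. Which precaution matters more is unsettled, so I'm taking both.

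Next I'll run cycles of mutation and selection on the 540-mer, penalizing pairing and rewarding short-subsequence diversity until it is nearly all unpaired. The partition function has to include the coding region and 3ʹ UTR. Every deletion makes a new junction, so each version gets checked again.

Then I'll make a table of length, base composition, motif counts and adenine-rich tracts. Those tracts help translation slightly and might conceal a real cost.

I need two controls. One is a separately evolved 300-mer, whose identity to mine should match that of shuffled copies, possibly above 50% with this composition. Matching expression would argue against quirks, though both could share a bias. The other has a 20-base-pair stem well away from the cap, which should cut output at least about tenfold if ribosomes scan.

Finally, I'll map transcript starts and divide fluorescence by mRNA. I expect to lose about half, tentatively, since that figure may not carry over to our reporter. A far steeper slope, a plateau or a rebound means searching the added segments and redesigning them without changing length.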